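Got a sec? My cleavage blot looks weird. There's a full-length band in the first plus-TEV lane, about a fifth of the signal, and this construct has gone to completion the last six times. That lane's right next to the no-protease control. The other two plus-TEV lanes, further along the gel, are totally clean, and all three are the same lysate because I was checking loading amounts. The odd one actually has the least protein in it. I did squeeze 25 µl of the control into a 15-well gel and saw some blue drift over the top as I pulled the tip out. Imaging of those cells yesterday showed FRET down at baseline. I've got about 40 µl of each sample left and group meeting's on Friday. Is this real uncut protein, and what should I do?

It's almost certainly spillover from the no-protease control. You saw sample drift, the band is in the neighbouring lane, and the same lysate is clean in two lanes with more protein, where real uncut material would show up more strongly. The baseline FRET also fits complete cleavage.

Rerun it once for a clean figure. Load 10 to 15 µl per lane, since 25 µl is at or beyond the limit of many 15-well gels, or use a 10-well gel. Put the ladder or a lane of 1x sample buffer between the control and the plus-TEV samples. Rinse the wells, load slowly with gel-loading tips and add the control last, keeping the plunger down until the tip is out. That leaves enough of each sample for another go.

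I'd expect the band to disappear. If it persists in just that sample and you prepared the three loadings in separate tubes, that tube probably picked up some control, so remake it from the lysate or use one of the other two.

If you can't fit the rerun in before Friday, show the whole blot and mention the overflow. The two clean lanes already support complete cleavage, and there's no need to repeat the cell experiment.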